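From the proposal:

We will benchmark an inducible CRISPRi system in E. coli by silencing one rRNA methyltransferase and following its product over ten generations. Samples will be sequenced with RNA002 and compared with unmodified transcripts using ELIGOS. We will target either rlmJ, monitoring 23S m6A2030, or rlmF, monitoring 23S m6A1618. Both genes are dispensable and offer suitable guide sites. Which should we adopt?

Reviewer's comment:

These reporters are presented as interchangeable because their products are chemically alike. Yet an instrument may register a feature at one location and miss it at another, and a signal can only report a decline if it was there initially.

A1618 is normally uncalled even in wild type. Its absence after induction could be mistaken for perfect silencing, and its absence beforehand for leaky repression. A2030 is normally called, although nobody knows why the two differ.

Choose rlmJ. Because findings differ between laboratories, first verify that A2030 is called in the identically processed parent. Then follow its error rate, which should fall from the parental value towards the unmodified transcript's as methylation declines. Treat that rate as semiquantitative, and confirm the endpoint by SELECT with an rlmJ knockout control.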